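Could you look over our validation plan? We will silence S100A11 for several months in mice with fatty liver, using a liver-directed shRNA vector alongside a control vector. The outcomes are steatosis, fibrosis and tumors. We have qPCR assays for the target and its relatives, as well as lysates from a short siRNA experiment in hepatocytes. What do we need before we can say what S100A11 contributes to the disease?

Blot for S100A10 as well as S100A11 in the treated livers. Sustained S100A11 knockdown can partly deplete S100A10 protein while sparing its mRNA, and a few days in culture may show nothing. Both of your checks could therefore miss it.

1. Run westerns with paralog-specific antibodies and RT-qPCR on the same livers, using seven or eight mice per group, at one month and at the endpoint.
2. Divide each normalized value by the control-vector mean. Lower protein with steady mRNA suggests post-transcriptional loss.
3. If S100A10 falls, add an S100A10-only knockdown group with similar depletion. Labs disagree on whether its loss eases or worsens steatosis, so establish the direction in your model.
4. Test attribution by restoring S100A10 to control levels and trying a second shRNA.

Losing S100A10 reduces fibrosis but promotes tumors in fatty liver, so it could exaggerate your fibrosis benefit and conceal tumor protection. Evidence for the secondary loss is narrow, and your blots will tell you whether it applies. Until S100A10 is shown to be preserved or is restored, attribute outcomes to the treatment.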